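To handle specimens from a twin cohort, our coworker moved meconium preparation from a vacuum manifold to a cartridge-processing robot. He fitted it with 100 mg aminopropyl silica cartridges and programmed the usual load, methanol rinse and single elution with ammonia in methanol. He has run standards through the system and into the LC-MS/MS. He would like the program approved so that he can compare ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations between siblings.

Reprogram the robot to collect EtS with ammonia in acetonitrile, wash with 1% formic acid in methanol, and then collect EtG at 3%. Automation leaves the sorbent chemistry unchanged, so methanolic ammonia will release meconium interferences with the markers, however good the standards look. With acetonitrile, EtG and the interferences stay behind, and the two acid strengths can then separate them.

Make the reagents fresh, by volume, and keep reservoirs covered because ammonia and formic acid evaporate.

1. Homogenize 200 mg meconium with deuterated standards in 0.5 mL methanol. Add 1 mL acetonitrile and centrifuge. Halving the acetonitrile can cost about half the recovery.
2. Condition with 1 mL methanol and then 1 mL of 1% aqueous formic acid.
3. Load the supernatant, rinse to waste with 1 mL methanol, and dry under vacuum for 3 minutes.
4. Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
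5. Send 1 mL of 1% formic acid in methanol to waste, then 1 mL methanol. Dry for 3 minutes. This wash is only established after step 4.
6. Collect EtG in a second vial with 1 mL of 3% formic acid in methanol.
7. Evaporate each vial under nitrogen at 50 °C. Pooling the liquids would form ammonium formate and suppress the signal.
8. Redissolve in 100 µL of 0.1% aqueous formic acid, combining the dried residues if one injection is wanted.

The sequence rests on one laboratory's work with one brand, so he should run spiked meconium on the robot and assay every fraction. EtG in the acid wash calls for a weaker or smaller wash. He should also calculate the matrix effect as 100 × (B/A − 1), where B is the response of blank extract spiked after cleanup and A is the response in solvent. Effects beyond ±20% may persist, so calibrators should be matrix-matched.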